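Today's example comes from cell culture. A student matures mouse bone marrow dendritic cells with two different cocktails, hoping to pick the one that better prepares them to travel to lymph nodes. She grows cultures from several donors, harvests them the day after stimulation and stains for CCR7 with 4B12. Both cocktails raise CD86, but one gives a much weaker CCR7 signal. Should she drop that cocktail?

She cannot tell yet. Mature dendritic cells can secrete CCL19, and her cocktails may induce different amounts. When CCL19 sits on CCR7, 4B12 binds less well. A culture can therefore look dim with all its receptors still on the surface. She needs to stain each culture both with and without its bound chemokine removed.

A short acid wash does the removing. Support for it is limited, comes from mouse T cells and varies between laboratories, so she must check it on dendritic cells. She loads control cells with CCL19 on ice and sees whether staining drops. If it doesn't, stripping is unnecessary. If it does, she tries acid exposures of about 15 to 60 seconds. She wants the shortest that brings the signal back while sparing viability, lineage markers and CCR7 on unloaded cells.

Now for the real samples. She keeps them cold, since warmth lets ligand leave and receptors recycle. She divides every culture into acid and mock aliquots, each with a fluorescence-minus-one control. The acid aliquot goes into ice-cold 0.2 M acetic acid with 0.5 M NaCl for the chosen time. She immediately adds excess cold buffered medium, washes twice and stains all tubes alike, with a viability dye.

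Within the same mature gate, she subtracts background from median fluorescence to get S. The masked fraction is roughly 1 − S(mock)/S(acid). She reports both signals and tests the question that matters most: did washing change the difference between cocktails?

If the dim culture climbs to match the other washed culture, occupancy is the likely explanation. If the bright one falls instead, suspect acid damage. A surviving gap calls for permeabilized staining and mRNA, because acid cannot uncover internalized receptor, and several mechanisms may operate together. Finally, she should measure CCL19 in the supernatants and test migration directly before claiming that either preparation travels better.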